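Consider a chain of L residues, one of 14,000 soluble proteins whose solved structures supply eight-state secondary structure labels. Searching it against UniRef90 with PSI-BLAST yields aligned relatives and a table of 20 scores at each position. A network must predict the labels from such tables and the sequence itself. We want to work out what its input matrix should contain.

One would naturally take the third-round table, reasoning that more relatives give better statistics. But consider where the scores come from.

The score for amino acid a at position i is proportional to log(q(i,a)/p(a)), where q is the frequency estimated from weighted hits and pseudocounts, and p is the background frequency. Roughly, q = (1 − w)q_near + w q_far, where w is the weight carried by distant relatives.

Round 1 searches with the query alone, so w is small. Subsequent rounds search with the preceding profile, so w tends to grow. Wherever distant relatives have different local structure, q then describes the query less faithfully. This probably explains why accuracy can decline round after round.

We therefore keep S1, built from the first round's hits, and add S2 for moderate breadth:

X = [one-hot, S1, S2].

This gives L rows with 40 profile features each. We leave them raw, because a sigmoid maps both 5 and 9 to nearly 1.

Expect perhaps a point or two over round 3, and less from omitting the sigmoid. The argument is no proof, and labs disagree, so validate X against single rounds and sigmoid scores, bootstrapping over chains.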